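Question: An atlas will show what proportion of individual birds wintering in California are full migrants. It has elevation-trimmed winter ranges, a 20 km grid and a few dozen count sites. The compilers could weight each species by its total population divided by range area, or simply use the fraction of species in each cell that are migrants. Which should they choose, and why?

Model answer: The first option corrects an average using a coarse proxy. Such a correction pays only if the bias it removes exceeds the error it imports, and that bias depends on how strongly true frequency is tied to the attribute measured.

The proxy here assumes uniform density across each range. It probably lets locally scarce species swamp a cell, inflating the proportion when they are migrants and deflating it when they are residents. Much of the real geographical pattern can be lost.

The compilers should choose the species fraction. For winter birds, equal weights usually agree with counts of individuals at least as well, and for migrant proportion considerably better. They should divide full migrant species by all species, without pooling nomads or altitudinal migrants into the numerator. They should then regress mapped on effort-corrected observed proportions at widely spaced, held-out sites, reporting R² and slope.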